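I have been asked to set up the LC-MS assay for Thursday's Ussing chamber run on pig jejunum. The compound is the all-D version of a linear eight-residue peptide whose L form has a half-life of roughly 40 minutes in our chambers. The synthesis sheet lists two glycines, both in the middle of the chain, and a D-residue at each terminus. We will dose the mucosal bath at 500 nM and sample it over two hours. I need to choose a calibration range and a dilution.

Both terminal residues are D, and that settles my approach. I would worry if either end were an unblocked glycine. Glycine has no D form, so brush-border peptidases can still clip it from an otherwise all-D chain. In that case I would budget for only about twice the L half-life and look for a different main fragment, though labs disagree on this and I would have to verify it.

Here the glycines are internal, so enzymes working from the ends meet a D-residue first. I have no reason to apply the twofold estimate, and I will make the usual assumption that most of the dose survives two hours.

I will prepare our ordinary matrix-matched standards, covering bath concentrations of 25 to 750 nM. Quenching one volume of sample with three of acetonitrile brings 500 nM down to 125 nM, and the standards will get the same treatment. The routine time-zero sample and tissue-free chamber will let me check recovery and adsorption. I can book the instrument with the sampling schedule unchanged.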